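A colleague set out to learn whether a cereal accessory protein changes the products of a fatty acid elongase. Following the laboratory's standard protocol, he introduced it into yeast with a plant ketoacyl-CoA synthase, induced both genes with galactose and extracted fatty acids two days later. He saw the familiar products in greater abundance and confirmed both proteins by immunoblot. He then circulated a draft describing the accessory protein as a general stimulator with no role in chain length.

Inducing with galactose and reading off the longest peak is customary, but it can mistake a limit of the culture conditions for a limit of the proteins. An immunoblot cannot exclude this, because expressed proteins may still fail to extend chains.

Before the draft goes further, he should put a CER6-like synthase and the accessory gene under GPD on high-copy vectors, then culture them in selective glucose at 30°C for 72 hours. All three changes belong together, as the effects of promoter, sugar and time have not been separated. The host should be a wild-type diploid, since haploids with elongase deletions can also conceal activity.

He needs empty-vector and both single-gene controls, plus standards demonstrating sensitivity at 30:0 and above. A longer product exclusive to the pair, reproduced in another diploid, would overturn his interpretation.

Support for this regime comes from maize, and galactose can work for Arabidopsis pairs, so he should compare both regimes for his proteins. Meanwhile, the draft should state his conditions and leave extension open.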